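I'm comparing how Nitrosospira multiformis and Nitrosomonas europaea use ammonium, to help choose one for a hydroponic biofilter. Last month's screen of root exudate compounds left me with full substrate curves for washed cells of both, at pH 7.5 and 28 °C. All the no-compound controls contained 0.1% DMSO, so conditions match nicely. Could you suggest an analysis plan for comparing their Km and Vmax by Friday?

A quick comparison could understate both species' constants and distort the gap between them. DMSO at your concentration can take roughly 10% to a third off apparent Km and Vmax with no sign in growth. N. multiformis appears to be the more sensitive, so matching the solvent does not guarantee that its effect cancels.

On Friday, present the existing values as solvent-specific and probably low. Labs have not all seen the same effect, so check your own strains before choosing.

1. Wash about four independent cultures per species, and divide each between solvent-free medium and 0.1% DMSO.
2. Run the paired curves together at your usual pH and temperature. Reach saturation, because low-substrate rates barely change.
3. Fit every curve, and calculate DMSO-to-solvent-free ratios separately for Km and Vmax.
4. Calculate mean ± t × SD/√n on the log ratios, then exponentiate to obtain 95% intervals. Keep last month's controls only where both intervals sit within your tolerance.

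Base the species comparison on the solvent-free means and their confidence intervals, and report any solvent bias separately.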